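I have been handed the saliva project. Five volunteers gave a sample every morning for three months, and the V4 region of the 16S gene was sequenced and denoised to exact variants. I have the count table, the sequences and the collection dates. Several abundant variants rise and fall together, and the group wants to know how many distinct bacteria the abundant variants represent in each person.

I should use covariation only to nominate pairs, then decide by searching whole genomes. A flat ratio with memoryless residuals would tempt me to merge, but two species sharing a microhabitat can track within counting noise. Autocorrelation would tempt me to split, but true gene copies drift when strains carrying different proportions of them turn over.

So I will shortlist pairs correlated within a volunteer in both counts and proportions, classify them against an oral reference, and calculate their mutual identity. Then I will BLAST both against genomes of their assigned taxa and close relatives, recording each variant's best full-length match per genome.

Tightly covarying variants that match exactly at separate loci in one genome get merged, once I have compared read ratio with copy ratio and looked for samples where either is abundant alone. Variants that fit different taxa, and miss each other's genomes by well over the usual 1% or less between copies, stay separate.

Close variants never found together remain unresolved, since drafts collapse copies and my volunteers' strains may be unsequenced. I will count those both ways.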